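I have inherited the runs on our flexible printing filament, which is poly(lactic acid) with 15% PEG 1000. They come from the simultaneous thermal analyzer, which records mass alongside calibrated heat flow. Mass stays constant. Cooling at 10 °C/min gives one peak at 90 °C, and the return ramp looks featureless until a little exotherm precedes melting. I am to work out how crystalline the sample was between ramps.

I am tempted to call this α′, but on any instrument, PEG can bring α growth below 100 °C. That little exotherm could belong to α′ that crept in on the return ramp. I will assume α going down and α′ for gains going up, pending diffraction, since few formulations have been verified.

I need the cumulative cooling heat above the liquid baseline, per gram of PLA, divided by 45.7 + 0.74T − 0.0011T² J/g (T in °C). The maximum is my answer. Choosing α′ would substitute 79 for 103 J/g, putting me nearly a third too high.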